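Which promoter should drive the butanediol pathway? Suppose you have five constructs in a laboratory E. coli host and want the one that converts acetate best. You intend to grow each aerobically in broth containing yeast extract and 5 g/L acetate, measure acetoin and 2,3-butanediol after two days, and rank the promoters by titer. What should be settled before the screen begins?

**Check what the titer measures.** Yeast extract is a carbon source too. In a diol-producing E. coli deleted for ldhA, adhE, pta and frdA, 10 g/L supports good growth and accounts for almost the entire product. If your host does the same, you will be ranking promoters for converting yeast extract.

**Test your broth.** Grow a reference construct in three flasks with acetate and three without, at the same starting pH. Compare acetoin plus butanediol. If acetate gives a clear increase, keep the broth. If it does not, replace it, because subtraction alone would leave you ranking tiny differences between large numbers.

**Prepare the replacement.**

1. Make defined medium containing 5 g/L acetate.
2. Add 0.88 g/L aspartate (1.15 g/L monosodium salt monohydrate) at inoculation only. In the four-deletion strain, halving it or using succinate, malate or oxaloacetate instead mostly fails.
3. Supply, in mg/L, nicotinic acid 7.5, calcium pantothenate 6.8, thiamine hydrochloride 4.5, pyridoxine hydrochloride 1.75, riboflavin 0.53, biotin 0.075 and folic acid 0.05.
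4. Wash the inoculum to limit carryover of broth.
5. Repeat the six-flask test. The four-deletion strain gives around 0.25 g/L net, with just under a third of its total still independent of acetate. Your host may differ, and that strain's undeleted parent reportedly makes nothing from acetate even with the pathway.

**Score the constructs.** Give every promoter its own acetate-free control, since expression may change the background as well. Calculate net titer as summed products with acetate minus summed products without it, and divide by acetate consumed for net yield. Run the full screen once you have a medium in which acetate clearly raises production, and choose the promoter with the highest reproducible net titer.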